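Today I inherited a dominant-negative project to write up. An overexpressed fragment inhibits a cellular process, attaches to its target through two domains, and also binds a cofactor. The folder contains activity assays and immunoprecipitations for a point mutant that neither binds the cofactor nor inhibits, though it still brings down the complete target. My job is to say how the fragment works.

A target ends up on the beads whenever enough attachment survives the washes. One domain may supply that, so this blot could look the same whether my mutant retains one contact or two.

My priority is to compare parent and mutant against the complete target and versions missing each binding region in turn. I need the very fragment used for the activity assays, since a substitution can be harmless in an isolated domain and disruptive in a longer construct. I also need comparable inputs and detectable parent binding to each deletion.

If both contacts survive, I can argue for the cofactor interaction. If one vanishes, I must say that inhibition may require that contact, the cofactor, or both. I would then disable the surviving contact in the parent. Continued inhibition would mean our original control was reporting a dispensable interaction.

These pull-downs cannot establish affinity or direct contact. Until the new ones are done, my draft will say only that inhibition depends on this residue.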